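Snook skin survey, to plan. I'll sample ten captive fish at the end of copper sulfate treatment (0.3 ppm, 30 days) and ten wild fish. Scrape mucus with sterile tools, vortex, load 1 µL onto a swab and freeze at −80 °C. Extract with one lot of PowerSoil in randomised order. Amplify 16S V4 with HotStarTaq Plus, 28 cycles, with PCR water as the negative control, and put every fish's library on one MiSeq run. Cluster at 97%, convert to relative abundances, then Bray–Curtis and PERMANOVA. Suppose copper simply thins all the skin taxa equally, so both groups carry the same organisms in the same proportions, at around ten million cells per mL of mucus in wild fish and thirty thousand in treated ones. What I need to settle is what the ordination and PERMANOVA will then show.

Let's follow the cells. One microlitre of wild mucus puts about 10,000 cells on the swab, while one microlitre of treated mucus puts about 30. At roughly four 16S copies per cell, we start with 40,000 copies against 120. Some stay on the swab, in unlysed cells or on the column. If we recover roughly a quarter and amplify a twentieth of the eluate, each PCR receives about 500 copies from a wild fish and only one or two from a treated fish.

Now we ask what joins them. Swabs, extraction reagents and PCR mix carry bacterial DNA, plausibly tens to hundreds of copies per reaction, although this varies by lot. Even ten copies would swamp the treated signal while making up only about 2% of the wild one. Using one lot in random order equalises the amount of background, but its share still depends on biomass. Our PCR water never passes through extraction, so it could look clean regardless.

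Even with perfectly clean reagents, one or two molecules cannot represent a community. Taxa will drop out at random and scatter the treated samples. Converting to relative abundance then hides the difference in load that caused all this.

So, provided the treated libraries yield enough reads, we should expect the groups to separate and PERMANOVA probably to be significant, despite identical true compositions. Wild fish will mostly show skin taxa, while treated fish will shift towards reagent taxa, which could be mistaken for copper-tolerant survivors. Their dispersion will probably differ too, and some libraries may simply fail. We should extract far more mucus, ideally hundreds of microlitres, measure load by 16S qPCR, and sequence blank swabs taken through the whole extraction. We should also process wild mucus diluted about 300-fold. If it lands with the treated fish, low biomass alone can explain the separation.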